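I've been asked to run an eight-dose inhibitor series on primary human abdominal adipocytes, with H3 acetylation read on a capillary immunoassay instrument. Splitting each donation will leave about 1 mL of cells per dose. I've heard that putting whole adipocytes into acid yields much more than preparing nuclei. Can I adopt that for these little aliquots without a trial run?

Not quite. The two- to threefold protein gain over sucrose/NP-40 nuclei applies to 9–10 mL of collagenase-isolated, overnight-rested abdominal subcutaneous cells from women without diagnosed type 2 diabetes. At that scale I'd expect essentially complete H3 recovery, most of the H2B, and an extract that stains as about two-thirds histone. My aliquots are a tenth of the size, so I need to check recovery.

I'll drain a spare 1 mL aliquot, guess at an equal volume of 0.33 M sulfuric acid, and Dounce five times immediately. After 10 minutes at 250 × g, I'll lift off the oil, recombine everything beneath, and rotate it for two hours at 4°C. Then I'll spin cold for an hour at 100,000 × g, precipitate the supernatant overnight on ice in 25% trichloroacetic acid, respin, and wash four times with ice-cold acetone.

I'll blot that extract beside whole cells for H3 and H2B, matching cell equivalents because matched protein can't tell me what fraction I recovered. That blot goes on the calendar ahead of the dose series.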